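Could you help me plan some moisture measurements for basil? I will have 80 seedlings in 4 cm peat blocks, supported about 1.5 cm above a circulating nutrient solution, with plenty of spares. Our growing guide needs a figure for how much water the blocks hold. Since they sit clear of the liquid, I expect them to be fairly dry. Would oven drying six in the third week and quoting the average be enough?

I would sort the blocks by how their roots meet the solution before averaging anything. With chrysanthemums in 5 cm peat cubes, 1–2 cm above stirred solution in humid air, some cubes hold under 30% water by volume just after transplanting. Those with roots bundled across the gap can exceed 70%, probably because the bundles wick liquid upward. Your basil and peat may behave differently, but six blocks picked blindly could miss such a group, so it is worth checking.

1. Write down the transplanting date, block height and actual gap.

2. Look beneath every block with a torch while it stays in its support. Raising it can pull wet roots together and create a bundle that was not there.

3. Assign each block to one of three classes: no roots in the solution, separate roots in the solution, or a continuous wet bundle of three or more roots. This is the step that matters most. Treat bundled blocks as wet until you have readings, and do not presume that those with separate roots are dry.

4. Take several spares from each available class soon after transplanting. Classify and sample again in your third week. Roots need time to cross, so some classes may be empty at first.

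5. Weigh each sample promptly, oven dry it to constant weight and reweigh it. Percent water is 100 × grams lost / block volume in cubic centimetres. A cube with 4 cm sides has a volume of 64 cubic centimetres.

6. Keep the two dates apart. An older, bundled block might be wetter than a new one because of elapsed time or simple root contact, so that contrast cannot establish the cause.

In your guide, print a small table showing how common each class is and how much water it holds at each age.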